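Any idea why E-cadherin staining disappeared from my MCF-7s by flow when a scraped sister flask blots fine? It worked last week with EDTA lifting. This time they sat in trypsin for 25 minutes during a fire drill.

The trypsin almost certainly cut it off. E-cadherin's extracellular domain is very sensitive to trypsin once calcium is removed, as it is in trypsin-EDTA, and 25 minutes is ample to strip the epitope your flow antibody recognises. The scraped flask never saw protease, so its normal blot fits with the cells still making the protein perfectly well.

For the repeat, go back to last week's EDTA lift. Typically, that means rinsing twice with calcium- and magnesium-free PBS, then giving them 2 to 5 mM EDTA in PBS for 10 to 15 minutes at 37°C. MCF-7s separate more easily at about 70% confluence. Pipette gently, pass them through a strainer, and include a viability dye and singlet gate. Some E-cadherin antibodies bind better with calcium present, so wash out the EDTA before staining.

If you replated any of the trypsinised cells, give them 24 to 48 hours to restore surface protein and they should be usable. Cells already stained or fixed won't recover it, so exclude that run, and distrust any other surface markers measured in the same tube.

The quickest way to prove the cause is to lift one well with EDTA and another with 25 minutes of trypsin, then stain both from the same antibody mix. If only the EDTA sample is bright, you have your answer. If both are negative, look at the staining or acquisition instead: check that you're using the same antibody clone and detector settings as last week, and put a little antibody on capture beads to confirm that the conjugate still fluoresces.

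Should EDTA alone leave too many clumps, try a brief Accutase treatment, but compare it against EDTA first because it can also reduce the signal. If you ever have to trypsinise, fixing, permeabilising and using an antibody against the cytoplasmic tail is a fallback, although that no longer measures intact surface E-cadherin.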